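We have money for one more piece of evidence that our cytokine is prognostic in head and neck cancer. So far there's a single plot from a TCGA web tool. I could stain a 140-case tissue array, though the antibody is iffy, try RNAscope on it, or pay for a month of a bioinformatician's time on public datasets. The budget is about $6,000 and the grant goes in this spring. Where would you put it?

I'd put it into the bioinformatician. Reviewers will want independent replication and adjustment for HPV, and public data are your likeliest route to both by spring.

1. Spend the first week reproducing the TCGA result with continuous expression, adjusting for HPV, site, stage, age and smoking. HPV-positive tumors are immune-rich and do better, so many cytokines look prognostic by association. Make the remaining work conditional on this holding up. If the cytokine is around 1 TPM or less, report the hazard ratio per standard deviation from both Xena's STAR and legacy RSEM values for the same patients, since pipelines can disagree on scarce transcripts.
2. Use two weeks to run the same prespecified model, as covariates allow, in GSE65858 (about 270 patients) and GSE41613 (97 HPV-negative oral cancers). Check beforehand that their probes detect your cytokine.
3. Use the last week to identify the producing cells in single-cell data such as GSE103322 and assemble a forest plot for the grant.

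RNAscope is the better choice if the transcript is barely detectable in bulk data or your aims depend on its location. It could consume most of the budget, so get a quote and pilot a few cores with PPIB and dapB controls first, since old blocks lose RNA. Count the deaths too, because 60 events only gives good power for a hazard ratio of about 2 with a median split.

I'd skip the iffy antibody, and propose the tissue array as a grant aim.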